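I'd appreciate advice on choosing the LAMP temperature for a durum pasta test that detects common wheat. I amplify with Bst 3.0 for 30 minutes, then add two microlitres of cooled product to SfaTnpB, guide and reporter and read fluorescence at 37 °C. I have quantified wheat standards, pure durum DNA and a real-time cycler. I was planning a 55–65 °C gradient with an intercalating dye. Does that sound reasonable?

Yes, run that gradient. LAMP needs unusually cool conditions when a moderately heat-tolerant nuclease shares the incubation, because preserving cleavage then matters more than yield. Your SfaTnpB meets the product afterwards, at 37 °C, so it never experiences the amplification temperature.

Use replicate low-copy standards, pure durum DNA and no-template controls at each setting. Choose the temperature giving the earliest consistent dye signal while both negatives stay flat, extending the range if an end wins. Then take a dilution series through both steps to confirm sensitivity with the reporter.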